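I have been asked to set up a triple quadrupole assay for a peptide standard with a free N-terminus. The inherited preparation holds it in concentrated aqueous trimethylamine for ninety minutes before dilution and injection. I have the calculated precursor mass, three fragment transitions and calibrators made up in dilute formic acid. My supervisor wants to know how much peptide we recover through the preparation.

Most people would monitor the expected precursor and call any shortfall handling loss. But trimethylamine, even freshly bought or distilled, can contain formaldehyde, which adds 12.000 Da at the N-terminus. My transitions would miss that product.

I'll add transitions with the doubly charged precursor raised by 6.000, singly charged b ions raised by 12.000 and y ions unchanged. To suppress the reaction, I'll give the trimethylamine 7–9 mol% n-propylamine for 20 minutes at room temperature before peptide goes in. Conversion is uncertain, so I'll compare untreated, pretreated and amine-free preparations.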